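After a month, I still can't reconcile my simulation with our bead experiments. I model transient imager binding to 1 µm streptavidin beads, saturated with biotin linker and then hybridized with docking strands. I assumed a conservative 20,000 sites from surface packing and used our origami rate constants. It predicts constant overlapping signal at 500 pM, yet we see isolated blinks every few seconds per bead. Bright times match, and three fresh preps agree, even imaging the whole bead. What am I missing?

Most likely your 20,000 sites is far too high. Streptavidin beads of this size, coated with linker and then docking strand, can have only 100 to 1,000 accessible sites. At an on-rate of 10⁶ per molar per second, 20,000 sites at 500 pM give ten events per second, while one every three seconds implies about 700. Crowding may block docking strands or imagers, but the cause is uncertain, and extra linker or fresh preps are unlikely to help.

Measure the number instead. Record whole beads for 30 minutes at 500 pM and merge consecutive localizations into events. Run your simulation over a range of site numbers and find which reproduces each bead's event count, roughly events divided by 0.9 at that on-rate. Check that the result holds for half the movie or half the imager, and that noncomplementary beads give far fewer events.

Matching bright times only validates the off-rate, so slower binding on the bead could also contribute. Your event rate constrains only the product of site number and on-rate, so report origami-equivalent accessible sites and keep the same on-rate in your model.

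To rule out imager lost to tubing, tubes or beads, put origami in the same chamber with only a few beads. If its dark times are longer than usual, use fresh dilutions, low-binding tubes and 0.05% Tween 20.

If you need the cause, hybridize a stable fluorescent complement, wash, and use calibrated flow cytometry or release it from a known number of beads into a fluorimeter. Hundreds per bead suggests low loading, so check linker and docking strand separately with labeled versions. Far more means imager access is poor, so try a longer spacer or higher salt. Either way, model with the PAINT count.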